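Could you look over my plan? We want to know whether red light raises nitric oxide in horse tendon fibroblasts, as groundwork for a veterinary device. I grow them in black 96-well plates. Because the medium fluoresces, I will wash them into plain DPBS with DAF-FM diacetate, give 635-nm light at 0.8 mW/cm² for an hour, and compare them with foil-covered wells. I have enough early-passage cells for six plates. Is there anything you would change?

Change the buffer first. Plain DPBS takes away the cells' fuel, which can decide whether red light raises the signal, lowers it or does nothing. You could spend six plates on a null result caused by the wash.

1. Expose at 37°C in DPBS with 8 mM sodium pyruvate and 5 µM DAF-FM diacetate.
2. On your first plate, run this beside plain DPBS and any other fuel you might use, each with its own covered shams. Do not assume glucose is equivalent.
3. Read immediately and over several hours. For each buffer and time, calculate 100 × (exposed − sham)/sham. Keep the raw values, since dim shams inflate percentages.
4. Confirm any response with an NO scavenger and illuminated dye without cells.

As a starting guess, expect a rise of around 15% with pyruvate, nothing without fuel, and a fall of about a fifth with succinate. The evidence is limited to one retinal cell line, wavelength and probe, so let your first plate set the predicted direction and replication for the other five.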